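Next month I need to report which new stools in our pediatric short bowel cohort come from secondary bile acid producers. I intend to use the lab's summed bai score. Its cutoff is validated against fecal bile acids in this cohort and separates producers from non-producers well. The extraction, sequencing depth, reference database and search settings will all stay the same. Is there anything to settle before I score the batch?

I should remind myself when pooling bai genes goes wrong. Stools from children like ours give hits to baiA, baiB, baiCD, baiF and baiH even with hardly any secondary bile acids. Someone who took that agreement as proof would label non-producers positive. If I were starting without a tested rule, I would check the genes individually against chemistry and try baiE first, letting baiG and baiI add support without requiring them. To catch divergent carriers, I would broaden the references rather than ease the threshold.

But our score has already passed the test that matters. It is validated against bile acids in the same population, through the same pipeline, with non-producers included. Whatever those five genes contribute in a non-producer, and wherever their reads come from, that contribution was there during validation, and the cutoff still separates the groups.

Nothing about this batch changes those conditions, so I have no reason to swap markers. I will compute the summed score, apply the existing cutoff and send the report.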